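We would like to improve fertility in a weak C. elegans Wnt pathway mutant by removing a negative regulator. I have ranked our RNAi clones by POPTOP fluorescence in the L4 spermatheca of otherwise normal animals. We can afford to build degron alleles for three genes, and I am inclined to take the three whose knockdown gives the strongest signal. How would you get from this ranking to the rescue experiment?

Hold off on the alleles, because your brightest clones could worsen the defect. Spermathecal POPTOP at L4 can go up with nuclear POP-1. Even loss of LIT-1, which the pathway needs, boosts it about two- to threefold.

1. See whether this holds for you, as reports are mixed. Shift temperature-sensitive lit-1 animals and matched controls for their final day, then compare background-subtracted fluorescence.
2. Confirm that each candidate's increase disappears with a sys-1 fragment in the same vector. This tests dependence only.
3. Examine GFP::POP-1 and LIT-1::GFP in the spermatheca. Nuclear POP-1 accumulation with reduced LIT-1 suggests an export defect.
4. Feed mothers, diluting RNAi against essential genes, and score the offspring's seam cells. Fewer than 16 per side, with posterior/anterior nuclear POP-1 in sisters moving from about 0.75 toward 1, suggests weakened signaling.

Choose using the last two steps. Set aside genes whose loss increases nuclear POP-1 and removes seam cells, and leave ambiguous ones unassigned. Favor those where both readouts support increased signaling. Seam fate is indirect evidence, so try RNAi rescue before building degrons.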